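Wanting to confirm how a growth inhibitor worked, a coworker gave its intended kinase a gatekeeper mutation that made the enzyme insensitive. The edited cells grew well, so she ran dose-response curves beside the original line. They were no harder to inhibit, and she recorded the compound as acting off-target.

That verdict is premature. Healthy cells can conceal a half-active mutant, seemingly by relying on another kinase, and a drug that hits both may show no resistance. She should compare how well equal amounts of each untreated enzyme phosphorylate a separate substrate. Then she should plate a selective inhibitor of the suspected backup, plus a second target inhibitor that spares it and that the mutant resists. Hypersensitivity to the former, but not to the latter or an unrelated drug, suggests compensation and leaves the target unsettled. Because this explanation is thinly tested, she should see whether restoring activity reverses the hypersensitivity.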